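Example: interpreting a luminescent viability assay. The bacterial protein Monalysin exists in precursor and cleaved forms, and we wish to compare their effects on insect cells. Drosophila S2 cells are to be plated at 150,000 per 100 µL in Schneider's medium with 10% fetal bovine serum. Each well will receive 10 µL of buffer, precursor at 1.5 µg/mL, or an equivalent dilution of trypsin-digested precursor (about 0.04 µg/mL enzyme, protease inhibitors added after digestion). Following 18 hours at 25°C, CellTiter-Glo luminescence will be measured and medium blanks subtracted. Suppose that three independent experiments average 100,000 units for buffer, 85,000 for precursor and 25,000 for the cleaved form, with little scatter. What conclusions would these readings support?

If the comparison were wrong despite clean buffer wells and blanks, the cause would most likely be something added only with the cleaved protein. Trypsin is one candidate, but 0.04 µg/mL diluted elevenfold is roughly 4 ng/mL, about a hundred thousand times below the concentration used to detach cells. It has also been inhibited and enters 10% serum, which is rich in antiproteases. It cannot plausibly explain a 75% loss of signal.

The added inhibitors could also affect cells or luciferase, but they are diluted with the digest and again in the well, making an effect this large unlikely. A mock digest without Monalysin would confirm this.

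The readings therefore support the conclusion that cleavage makes Monalysin substantially more toxic to S2 cells. At about 0.14 µg/mL in the well, the precursor leaves 85% of the control ATP signal and the cleaved form leaves 25%. The small precursor effect could reflect weak activity or some activation in culture. ATP loss does not distinguish death from arrested growth or metabolic depletion, and a single dose does not establish a fivefold difference in potency, which would require dose-response curves.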